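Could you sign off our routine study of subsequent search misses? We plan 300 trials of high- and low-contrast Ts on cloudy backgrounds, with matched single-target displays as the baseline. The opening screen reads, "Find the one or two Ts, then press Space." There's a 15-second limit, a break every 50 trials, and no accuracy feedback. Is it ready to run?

Your effect is a distance from a control, and such distances grow just as readily when the control moves. In epithelial sheets, a drug can seem to strengthen cells' pull simply because untreated cells slacken, for unknown reasons, once the sheet closes.

Your opening screen moves your control. It tells anyone who has found nothing that they must have overlooked something, whereas anyone with one hit may reasonably stop. You would report their extra success on lone Ts as a failure to see second ones.

Promising a target without feedback inflates the effect through its baseline, so make one revision first. Write, "Each display has up to two Ts, so you may find zero, one or two." Let Space work without a click, and confirm in a pilot that people will leave empty-handed before time expires.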